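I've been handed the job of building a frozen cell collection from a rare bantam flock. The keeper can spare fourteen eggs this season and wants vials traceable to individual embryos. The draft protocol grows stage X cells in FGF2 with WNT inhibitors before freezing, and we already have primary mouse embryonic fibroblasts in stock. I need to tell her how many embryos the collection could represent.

I can only bank embryos that give colonies. Our primary fibroblasts would probably leave me one or two, because these cells mostly differentiate on them whichever WNT inhibitors I add. STO feeders should bring that to ten or more.

I'll order STO, inactivate it, and seed embryos separately with IWR-1 plus XAV-939 and 4 ng/mL FGF2. Breeds may differ, so I'll rehearse on ordinary eggs and promise cautiously. With only several passages available, I'll freeze early and test a thaw. I can't claim these vials could restore her flock.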